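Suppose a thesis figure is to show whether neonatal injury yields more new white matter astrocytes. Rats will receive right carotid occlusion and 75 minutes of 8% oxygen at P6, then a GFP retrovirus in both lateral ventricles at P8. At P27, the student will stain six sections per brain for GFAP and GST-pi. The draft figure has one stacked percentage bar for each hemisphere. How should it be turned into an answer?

A conventional retrovirus labels only dividing cells, so each bar describes the surviving descendants of cells that were dividing around P8. On this schedule the injured hemisphere holds fewer labeled cells, probably because injury has thinned its dividing progenitors. The two bars will look equally tall while standing for unequal totals.

Let C be the labeled count per section in contralateral white matter, and I the count in matched injured white matter. Define R = I/C, so that I = RC.

First derive the sampling. Six contralateral sections supply 6C cells, and n injured sections supply about nRC. Setting these equal gives n = 6/R, which is the number to try first. If R were 0.5, the student would score twelve injured-side sections.

Next derive the comparison. Let p be the astrocyte fraction on the injured side and q the fraction opposite. The astrocyte counts per section are pRC and qC. Dividing cancels C:

Astrocyte count ratio = R × (p/q).

Labeled astrocytes are therefore more numerous only when R exceeds q/p. In this model their share rises roughly two and a half times, which puts the break-even R near 0.4. The same pair of bars would mean half as many astrocytes at an R of 0.2 and twice as many at 0.8.

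R must therefore be measured. Count a few pups at P10, when the deficit is already visible, and at P27, with hypoxia-only shams to test the contralateral baseline. Use the P27 white matter value in both formulas, because the cancellation requires totals and fractions from the same place and time. Keep weakly stained and double-negative cells in the totals as their own categories, and divide counts by the sections scored so that extra sampling does not inflate them.

The student should add a panel of counts per matched section, and write "more labeled astrocytes" only if R × (p/q) exceeds 1.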